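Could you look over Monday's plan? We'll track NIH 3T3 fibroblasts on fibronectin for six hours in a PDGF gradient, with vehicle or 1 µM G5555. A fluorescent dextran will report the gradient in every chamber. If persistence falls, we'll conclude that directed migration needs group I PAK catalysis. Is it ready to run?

Gradient decay is the usual concern, but your dextran will reveal that. I'm more interested in the fact that you stop an enzyme while leaving it in the cell. A protein that can't catalyse can still bind, and if catalysis normally releases it, it may linger with its partners and signal too much.

In fibroblasts, inhibited PAK appears to accumulate as a scaffold and drive excess PI3K signalling. The resulting actin waves could drown out your PDGF cue, and you would credit catalysis with a job the cells can do without it. Labs differ on this, so check your line.

First compare drug with vehicle at your dose and timing, measuring phospho-AKT over total AKT, spreading, and cortactin rings in at least 100 cells per replicate. Then track four groups, each with and without a gradient: vehicle, G5555, 10 µM LY294002 to inhibit PI3K, and both. Add the drugs an hour beforehand, and verify that the combination suppresses any excess signalling while PAK stays inhibited.

Co-inhibition can restore gradient-induced persistence in fibroblasts, but the test is readable only if the response survives LY294002 alone. Argue for a catalytic requirement only if the doubly treated cells still respond worse than that group.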